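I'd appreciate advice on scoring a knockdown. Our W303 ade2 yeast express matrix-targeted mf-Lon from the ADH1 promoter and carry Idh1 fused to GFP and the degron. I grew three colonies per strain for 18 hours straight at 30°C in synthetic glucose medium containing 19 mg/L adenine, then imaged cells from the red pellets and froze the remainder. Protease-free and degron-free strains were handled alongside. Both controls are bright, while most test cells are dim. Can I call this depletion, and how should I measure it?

Compare the test cells directly with the controls from the same harvest, using the images you already have. That comparison shows whether the loss requires both the protease and its degron.

This system gives false negatives in ade2 yeast when cells still have plenty of adenine, as in an exponential or heavily supplemented culture. Yours grew for 18 hours on 19 mg/L adenine and turned red, so they had reached the state in which degradation occurs. You can read the result in the ordinary way.

1. Confirm that exposure and illumination were identical across strains and that the bright controls are not saturated.
2. Outline cells in transmitted light. Finding them by GFP would leave out the cells with the strongest depletion.
3. Subtract local background and record the GFP intensity of each cell, using the same rules for all strains.
4. Average the cells from each culture, then calculate fractional loss as 1 − (test mean / protease-free mean).
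5. Measure the degron-free strain in the same way. Its retained signal shows that the protease alone does not account for the dimming.
6. Plot the single-cell distributions and report the fraction below one common threshold. A minority of cells may remain bright even when the system works well.
7. Report the mean and spread across the three cultures, treating each colony as one replicate.
8. Blot the frozen material for the fusion with a loading control, using an Idh1 antibody if you have one, to confirm that the protein disappears along with its fluorescence.

If the measurements and blot agree with what you see, describe the result as protease- and degron-dependent depletion of Idh1 at 18 hours. State the medium and harvest time in your methods. A single endpoint gives the extent of loss, so do not derive a degradation rate from it.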